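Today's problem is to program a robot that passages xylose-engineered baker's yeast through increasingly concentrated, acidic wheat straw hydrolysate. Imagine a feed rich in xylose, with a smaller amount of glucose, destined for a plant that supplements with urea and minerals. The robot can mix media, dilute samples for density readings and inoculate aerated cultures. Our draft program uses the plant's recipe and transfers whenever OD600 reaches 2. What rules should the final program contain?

Before you write the loop, find out what the cells will have eaten when it triggers. A culture can reach your threshold on glucose alone, and the robot will log months of success regardless of the xylose.

In acidic sulfite liquor, engineered yeast evolved with urea and minerals becomes tolerant yet can leave almost all its xylose, presumably because underfed passages stall early and reward only survival and a short lag. Adding yeast extract at the end does not restore consumption. Evolving with extract to high density does produce some lines that use xylose in the cheap medium.

Straw need not behave the same way, so the robot's first job is a comparison. Have it grow the parent in the strongest tolerable hydrolysate with each supplement, and sample for xylose when growth levels off and you would transfer. If the cheap cultures finish it, keep their recipe, transfer after depletion, and repeat the assay at each new strength.

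If xylose remains, program several independent lines with 10 g/L yeast extract, and permit transfer only at an OD600 of about 20 or more. Those two settings are the heart of the program, and you should set them together. Have the robot dilute its samples to read such densities properly.

Next comes the ramp. You can begin at 10–20% hydrolysate and head toward 90%, advancing when lag and yield cease to improve. Dispense 20 g/L extra xylose below 30%, and 10 g/L from there to 50%.

Then schedule a screen of isolates from every line in 80% hydrolysate with urea and minerals, since success with extract does not guarantee success without it. Store final density as well as lag.

Finally, assay the finalists' xylose use in hydrolysate with the plant's supplement and pH. Growth on clean xylose can pass an isolate that fails there. So we delete the trigger at 2 and load the parent comparison as run one.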